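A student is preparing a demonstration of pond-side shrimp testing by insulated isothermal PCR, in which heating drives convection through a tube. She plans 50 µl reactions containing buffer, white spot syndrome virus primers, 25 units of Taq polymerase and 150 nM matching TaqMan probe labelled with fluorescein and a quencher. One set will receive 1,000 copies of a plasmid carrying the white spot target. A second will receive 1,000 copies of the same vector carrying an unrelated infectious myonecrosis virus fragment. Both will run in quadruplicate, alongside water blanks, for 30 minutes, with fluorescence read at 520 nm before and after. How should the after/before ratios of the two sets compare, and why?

The intact probe is dim because its quencher lies close to the fluorescein. When the probe binds its complementary sequence downstream of an extending primer, Taq's 5′ nuclease cuts it and frees the dye. Convection repeats this process by circulating the mixture between hotter and cooler parts of the tube.

The white spot plasmid supplies both primer sites and the probe site. A thousand copies should amplify readily within 30 minutes, cleaving a substantial amount of probe. The myonecrosis plasmid supplies none of these sites, and its shared vector backbone is not the target.

Could heat or the generous 25 units of Taq release the dye anyway? For that to blur the comparison, much of the probe would have to break down without binding its target. However, DNA probes withstand PCR temperatures for much longer than this run, and Taq's nuclease strongly prefers base-paired substrates, so extra enzyme does little to free probe. Even primer dimers or stray products would lack the probe's binding sequence. Any slight background drift would occur in both sets and show up in the water blanks.

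**The four white spot reactions should therefore give after/before ratios clearly above 1, while the four myonecrosis reactions should stay near 1, like the blanks.**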